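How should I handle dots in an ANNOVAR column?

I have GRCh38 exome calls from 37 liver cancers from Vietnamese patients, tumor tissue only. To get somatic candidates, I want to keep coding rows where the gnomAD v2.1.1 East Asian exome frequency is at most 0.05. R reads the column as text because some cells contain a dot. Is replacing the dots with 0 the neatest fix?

Read them as NA. A dot means that no record matched, which can happen even for an allele most people inherit. Your bigger problem is the release: v4 exomes could eliminate something like a quarter more variants. That amount is not well established across populations, so try both on your file.

Normalize, then add up-to-date gnomAD exome and genome columns, plus ExAC, 1000 Genomes and Vietnamese frequencies. Delete rows where any ancestry-matched value exceeds 0.05. Keep rows that are NA everywhere, but label their frequency unknown, and distrust those shared by many patients.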